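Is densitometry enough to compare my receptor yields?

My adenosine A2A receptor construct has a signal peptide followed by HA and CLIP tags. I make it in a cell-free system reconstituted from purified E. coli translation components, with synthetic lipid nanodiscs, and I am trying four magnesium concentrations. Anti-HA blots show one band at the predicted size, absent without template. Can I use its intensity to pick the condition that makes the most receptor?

Yes. Anti-HA can undercount receptors with this tag layout when cells process them into a mature, N-glycosylated form that the antibody misses. Your purified bacterial translation system has no secretory processing or glycosylation machinery, so that form never arises.

Go ahead with anti-HA. Load equal fractions of each reaction on one gel, use a dilution series to confirm that the signal is in the linear range, and subtract local background. Average the full-length band intensities across replicate reactions and choose the magnesium concentration with the highest value.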